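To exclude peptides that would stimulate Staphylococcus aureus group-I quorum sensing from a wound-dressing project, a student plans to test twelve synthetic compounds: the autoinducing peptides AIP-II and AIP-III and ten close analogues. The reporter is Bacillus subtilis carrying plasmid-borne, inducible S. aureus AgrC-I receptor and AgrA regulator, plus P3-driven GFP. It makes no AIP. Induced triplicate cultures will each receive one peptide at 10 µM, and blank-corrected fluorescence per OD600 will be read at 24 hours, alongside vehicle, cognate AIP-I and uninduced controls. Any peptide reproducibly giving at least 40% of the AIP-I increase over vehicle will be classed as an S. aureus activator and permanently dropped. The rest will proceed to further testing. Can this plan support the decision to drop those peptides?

Your readout is the GFP that accumulates per unit of Bacillus biomass over 24 hours, while your decision concerns what a peptide does in S. aureus. The question is whether a peptide could reach 40% here without being an activator there.

Peptide fluorescence is an unlikely route, since ordinary amino acid side chains do not emit appreciably at GFP wavelengths. Growth inhibition could distort the ratio, but would show in your OD600 values. Promoter leak and ligand-independent signalling are covered by the vehicle and uninduced controls. A real activator might be missed if it degrades, but those peptides go on to further testing, so that error is recoverable.

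The harder case is real signalling that the reporter exaggerates. AgrC-I and AgrA are expressed from an inducible plasmid system, at levels that need not match native ones, and the receptor sits in a foreign membrane that may shift its balance between inactive and active states. With abundant receptor and regulator, a ligand that barely favours the active state can produce enough phosphorylated AgrA to drive P3 strongly. AIPs typically act at nanomolar concentrations, so 10 µM may fill the receptor, and a long incubation lets a weak response accumulate while the AIP-I response may have reached its ceiling. Thus 40% of the fluorescence need not mean anything close to 40% of the native activation.

This matters for your panel because AIP-II and AIP-III bind AgrC-I and inhibit group-I signalling in S. aureus. They and their analogues are just the ligands whose apparent behaviour could change with receptor context, and inhibitors may be your most useful dressing candidates. Your controls would not expose this, since such a response would be reproducible and induction-dependent, with AIP-I behaving normally. A positive from AIP-II or AIP-III would be a warning, but negatives from them would not validate every analogue.

So the plan can flag peptides, but it cannot justify dropping them permanently. Run the screen, then test each flagged peptide over a concentration range in a group-I S. aureus P3 reporter with native agrC and agrA and no AIP production, alongside vehicle and AIP-I. Drop only those that also activate there.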